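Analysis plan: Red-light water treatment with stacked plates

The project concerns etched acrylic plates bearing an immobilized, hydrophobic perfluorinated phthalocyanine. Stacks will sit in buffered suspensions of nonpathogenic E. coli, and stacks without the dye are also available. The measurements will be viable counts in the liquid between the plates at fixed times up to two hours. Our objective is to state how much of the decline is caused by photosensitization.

Each stack type will be run illuminated and darkened, with at least three replicates and identical etching, spacing, aeration, temperature and sampling. The response will be L = log10(N initial / N final).

The primary estimate will be the illuminated-minus-darkened difference in L for coated stacks, less that same difference for bare stacks. It assumes independent loss processes.

We will not use bare stacks as the direct baseline. Etched acrylic can retain a sizeable share of suspended bacteria, while a fluorinated overlayer may retain almost none. Deducting the bare loss would in that event bias killing downward by the full amount of that adhesion.

If darkened coated stacks show negligible loss and both bare conditions agree, we will attribute essentially all the reduction to photosensitization and tabulate the bare loss separately. Because reduced attachment is not known to be general, a substantial coated dark loss will trigger recovery and plating of attached cells, followed by comparison of total survivors.

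To check for leaching, we will soak coated plates in buffer and illuminate that buffer with uric acid as a singlet oxygen probe.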